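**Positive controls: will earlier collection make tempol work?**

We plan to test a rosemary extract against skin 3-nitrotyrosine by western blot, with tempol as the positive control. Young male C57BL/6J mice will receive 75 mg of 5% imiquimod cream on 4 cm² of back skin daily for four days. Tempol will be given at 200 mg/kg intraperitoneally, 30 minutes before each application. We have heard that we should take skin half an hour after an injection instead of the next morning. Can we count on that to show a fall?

Yes, with these mice and this regimen. Tempol lowers the skin's 3-nitrotyrosine signal within 30 minutes of injection. By 24 hours the signal is back at diseased levels, so a next-morning harvest can make your positive control look inactive, even though daily dosing reduces macrophage influx and discomfort behaviors. The extract may follow a different time course.

Collect the tempol group about 30 minutes after a dose, staggering injections to hold that interval, and snap-freeze immediately. Compare it with imiquimod-treated mice given saline, matched for time since both injection and cream.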